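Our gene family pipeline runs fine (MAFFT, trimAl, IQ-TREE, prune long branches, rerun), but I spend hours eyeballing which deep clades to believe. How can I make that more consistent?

I'd script a fixed set of stress tests and score each deep clade on whether it survives, since high support alone won't reveal systematic error.

1. Require ultrafast bootstrap of at least 95 and SH-aLRT of at least 80, using -B 1000 -alrt 1000 -bnni.
2. Vary the alignment by comparing trimmed and untrimmed MAFFT L-INS-i with a second aligner, such as MUSCLE 5.
3. For proteins, rerun under LG+C60+F+G, using PMSF for speed or C20 for short alignments.
4. Compare trees before and after pruning, and without the outgroup, scoring splits on shared taxa. TreeShrink makes the pruning reproducible.
5. Flag clades with tiny stems whose members share unusual composition or rates. Include unusually slow groups, which can be left together when fast lineages attract each other, even after pruning. Rank divergence independently of the tree by counting unique substitutions at nearly invariant columns, using each lineage's slowest member. Drop the most divergent and recount for a few rounds, since extremes mask moderate cases. A clade predicted by rank alone may be real, but needs corroboration, such as shared indels or introns.

Have ETE or DendroPy write one row per clade. Call it robust if it passes the support threshold, appears in every run and has no flags. Call it unresolved if support is weak throughout, and collapse it. Inspect the remainder only where your conclusions depend on them, using an AU test against the plausible alternative.

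Calibrate on ten or so families you've already judged, then freeze the rules. If you have a trusted species tree and mainly want duplication histories, GeneRax is a better way to resolve the weak nodes.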